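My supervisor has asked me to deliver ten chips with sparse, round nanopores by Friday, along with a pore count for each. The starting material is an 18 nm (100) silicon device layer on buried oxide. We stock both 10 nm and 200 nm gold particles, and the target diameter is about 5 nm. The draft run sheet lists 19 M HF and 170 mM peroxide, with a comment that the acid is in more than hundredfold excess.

That excess would satisfy me for a thick wafer. Over buried oxide, though, this much peroxide can send big particles skating through the film, leaving cuts narrower than 10 nm but up to micrometers long. I need to fix the oxidant before anything else.

I'm rewriting the sheet for 20 mM peroxide at the original HF strength: 160 parts water, 320 parts 49% HF and one part 30% H2O2 by volume, freshly made. Each chip gets 10–20 µL for about sixty seconds, with backside oxide covered. I'll need full HF protection, since small skin exposures can kill.

The 10 nm gold would sink through and leave holes around 11 nm. The 200 nm gold should come off and leave 4–5 nm, so I'll take that.

The bath isn't broadly validated, so one chip goes first. If SEM views several micrometers wide reveal slits, I'll halve the peroxide, hold the HF and retry. Then I'll count circular undercuts by differential interference contrast and get diameters from TEM.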